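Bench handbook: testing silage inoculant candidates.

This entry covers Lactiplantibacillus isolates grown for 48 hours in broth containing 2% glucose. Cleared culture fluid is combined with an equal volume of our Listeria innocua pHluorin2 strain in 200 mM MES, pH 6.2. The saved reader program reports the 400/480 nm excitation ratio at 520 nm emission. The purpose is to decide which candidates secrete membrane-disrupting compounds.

These cultures turn glucose into lactic acid and finish near pH 4. Even with MES present, such fluid can suppress fluorescence and flatten both peaks, producing false positives or false negatives.

1. Titrate samples to pH 6.2 with NaOH first, because the buffer alone may not protect the signal.
2. Also excite at 440 nm, because two readings cannot reveal a missing trough.
3. Require F440 to fall below the average of F400 and F480 in every well, because a normal ratio can conceal collapse.
4. Recheck pH and rerun failures, because their ratios are uninterpretable.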